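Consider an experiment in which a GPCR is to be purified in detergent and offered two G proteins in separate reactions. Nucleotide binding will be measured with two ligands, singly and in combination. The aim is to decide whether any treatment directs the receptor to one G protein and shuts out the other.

Let A be the activation a treatment produces and T the smallest activation the assay can detect. A flat trace establishes only that A < T under those conditions. Replication can lower T, but it cannot show how A changes outside detergent.

That change can decide the answer. For human mGlu5-Δ856 in LMNG/CHS, Gs activation exceeds T with VU0424465 and drops below it when glutamate joins, although Gq stays active. In bicelles, the pair's Gs response exceeds T. How widely this applies is uncertain, but it shows that a claim of exclusion needs a measurement in lipid.

Begin with 12% bicelles of DMPC:CHAPSO at 2.8:1, checking that your receptor remains active in them. Using one batch, run both G proteins in both environments with no ligand, the single ligands and the pair, plus a bicelle blank lacking receptor.

If A now exceeds T, exclusion fails. Crossing a threshold says little about relative preference, however. Judge that by dividing the recovered response by the other G protein's response and comparing this ratio across treatments in bicelles.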